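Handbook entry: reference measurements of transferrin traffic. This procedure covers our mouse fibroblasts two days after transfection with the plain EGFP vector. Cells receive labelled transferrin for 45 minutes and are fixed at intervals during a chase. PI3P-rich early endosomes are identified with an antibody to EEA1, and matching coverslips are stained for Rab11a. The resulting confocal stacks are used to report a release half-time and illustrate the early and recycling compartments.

Use the standard analysis. Expressed PI3P-binding domains such as 2xFYVE or p40phox PX can disperse the recycling compartment without slowing release. These cells express only EGFP, which does not sequester the lipid, and EEA1 is detected after fixation, so that concern does not apply.

1. Outline cells using their EGFP fill, which shows the boundary independently of cargo. Exclude damaged cells and those cut by the image edge, since their totals are unreliable.
2. Subtract background and sum transferrin through each stack. Use identical acquisition settings so that time points are comparable.
3. Divide each time point's mean by the starting mean, which corrects for differences in loading between preparations. Report the time at which this ratio reaches 0.5.
4. Inspect every slice when locating Rab11a, because its cluster can lie below the nucleus.
5. Show representative overlays of transferrin with EEA1 and with Rab11a, so that readers can see both compartments.
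6. Summarise by independent preparation, because cells sharing a coverslip also share their handling. File the result as the reference measurement.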